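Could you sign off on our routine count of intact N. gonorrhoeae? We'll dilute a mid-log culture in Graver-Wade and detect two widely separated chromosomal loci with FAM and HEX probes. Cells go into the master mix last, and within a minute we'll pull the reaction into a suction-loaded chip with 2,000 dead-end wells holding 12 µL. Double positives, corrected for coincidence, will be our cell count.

I'd change one thing first. Your readout depends on two markers travelling together, yet their carrier spends its last minute before partitioning in a liquid designed for an enzyme. Whenever a carrier fails before a sample is divided, its contents can go separate ways. If it fails afterwards, they stay together.

Your carrier is the bacterial envelope. Each cell that opens in the tube can cost you a double positive and add singles, making the culture look sparser and more degraded than it is. Long fragments bearing both loci can pass for cells, so you can't simply assume a correction factor.

Gonococci lyse under alkaline conditions, including in PCR reagents. Adding them last and hurrying shortens that contact, but still puts it ahead of confinement. Your chip lets you reverse this. Pull in 2.5 µL of cells in fresh medium, roughly 250 colony-forming units, so that the wells only partly fill. Next load 8 µL of cell-free mix made with 5 µL of 2x master mix, and then the oil without delay. How much this gains over very fast premixing isn't established, so on the first run include one premixed chip and compare both with plate counts.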